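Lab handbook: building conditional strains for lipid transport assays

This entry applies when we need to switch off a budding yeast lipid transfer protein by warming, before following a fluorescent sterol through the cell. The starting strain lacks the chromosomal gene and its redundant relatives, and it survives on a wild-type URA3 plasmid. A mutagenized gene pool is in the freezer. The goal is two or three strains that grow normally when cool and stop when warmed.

1. Introduce the pool on a centromeric vector and select on 5-FOA at 26°C. Plasmids can yield alleles that integration misses, perhaps through slightly higher expression.
2. Replicate to 26°C, 33°C, 35°C and 37°C. This step matters most, because heat responses may mask a defect on the hottest plate. Some mutants of the lipid-binding protein Boi1 fail at 35°C but grow at 37°C, possibly because PI(4,5)P2 rises. Nobody knows how common this is in other genes, so test the whole range.
3. Measure each shelf and score after two days. A two-degree error can hide a mutant.
4. Keep everything that grows at 26°C and fails anywhere warmer. Growth on a hotter plate does not disqualify it.
5. Spot serial dilutions beside the parent at all four temperatures, and confirm rescue by the wild-type gene. Run transport assays where each allele clearly fails, since extra heat might restore function.
6. Repeat that profile after tagging, truncating or moving the gene, because the same substitution can behave differently in another construct.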